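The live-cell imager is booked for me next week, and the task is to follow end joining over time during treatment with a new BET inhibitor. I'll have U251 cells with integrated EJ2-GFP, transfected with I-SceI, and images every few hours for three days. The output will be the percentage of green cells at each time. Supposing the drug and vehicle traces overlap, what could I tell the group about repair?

Overlapping traces alone wouldn't let me say that repair is spared. Birabresib makes this line fluoresce at 72 hours with no I-SceI. That isn't established for other BET inhibitors, but if ours adds green cells while preventing repair, the two changes could cancel, however often I take pictures.

So each drug gets nuclease-free wells in each reporter line I image, next to nuclease-free vehicle, at the same dose throughout the run. If those traces separate by much relative to the normal I-SceI response, I'll call the readout confounded and use pre-cut, non-replicating reporter plasmids. That means 2 hours of pretreatment, transfection, and flow cytometry 24 hours later, normalized to a transfection marker and parallel wild-type fluorescent protein plasmids for each treatment.

Is that certain to work? I can rely on the extra wells to expose added background, and the plasmid protocol works in U251. Plasmids aren't proven immune to drug-induced background, though, and they lack chromosomal context. I'll add the wells now and prepare cut plasmid as my fallback.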